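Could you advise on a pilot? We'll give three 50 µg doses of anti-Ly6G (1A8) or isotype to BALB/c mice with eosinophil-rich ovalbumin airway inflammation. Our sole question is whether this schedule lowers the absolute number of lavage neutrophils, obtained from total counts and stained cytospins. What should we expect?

Injected antibody can hide Ly6G from a flow stain, but you're identifying cells by morphology.

You are aiming at a marker with more than one bearer, which misleads when an effect is attributed to just one of them. Chromatin researchers can misjudge the HUSH complex this way, because its subunit MPP8 also binds DNA regions without it. In allergic lungs, 1A8 can reduce eosinophils, probably because many carry Ly6G, so attributing a disease outcome requires counting them and, if they fall, depleting them separately.

You may well lose eosinophils too. But you're asking only how many neutrophils remain, and an absolute count answers that whatever else disappears. Expect fewer neutrophils, run the pilot as written, and report the loss as 100 × (1 − treated count / isotype count).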